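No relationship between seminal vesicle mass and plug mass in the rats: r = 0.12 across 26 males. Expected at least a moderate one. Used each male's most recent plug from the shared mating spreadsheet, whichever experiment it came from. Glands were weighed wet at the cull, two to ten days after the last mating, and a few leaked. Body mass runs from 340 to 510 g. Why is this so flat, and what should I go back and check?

Most likely both measurements are too noisy to show a relationship. The plugs are my main suspect, since one per male from mixed experiments brings in differences in sexual rest, ejaculation number, mating order and time before weighing. I'll trace each to its original record, keep only intact plugs collected comparably, and average where a male has several. Those repeats are also the quickest check: if a male's plugs don't resemble each other, one plug can't track his glands.

If any came from double matings, I'll rerun without them unless confirmed to be one male's, and report how many. In bank voles, even a cleanly separated piece can hold both males' material or only part of one's, and the same may apply to rats.

Next come the glands. Males culled after two days may not have refilled, and leaks lose the very secretion I'm interested in. I'll plot gland mass against days since mating, drop the leakers, and check whether coagulating glands were consistently included.

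Then I'll fit plug mass against gland mass, body mass and days since mating, which is about all 26 males can support. Body size would usually inflate the correlation, so it's a less likely explanation, though old plugs may date from when males were much smaller.

The 95% interval is roughly −0.28 to 0.48, so a moderate relationship isn't excluded anyway. If too few clean records survive, the next cohort needs two or three first-ejaculation plugs each from single matings, a week's rest before every mating and the cull, and glands ligated before cutting. Detecting r = 0.4 would take about 47 males.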